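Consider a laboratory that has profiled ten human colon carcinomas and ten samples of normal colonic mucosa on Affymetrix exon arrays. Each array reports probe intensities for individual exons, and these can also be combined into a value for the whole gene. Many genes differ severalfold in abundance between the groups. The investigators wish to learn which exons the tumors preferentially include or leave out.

A customary analysis subtracts IterPLIER gene changes from PLIER exon changes, but IterPLIER tends to report larger responses to the same expression shift. The log2 splicing index, SI = ΔE − ΔG, then turns negative in up-regulated genes, mimicking skipping, and positive in down-regulated genes, mimicking inclusion. Instead, summarize both exons and genes with RMA, subtract gene from exon signal in each sample, and test that difference between groups. Finally, plot SI against the gene change, ΔG. The correlation should be near zero, and a clear downward trend suggests that expression is being mistaken for splicing.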